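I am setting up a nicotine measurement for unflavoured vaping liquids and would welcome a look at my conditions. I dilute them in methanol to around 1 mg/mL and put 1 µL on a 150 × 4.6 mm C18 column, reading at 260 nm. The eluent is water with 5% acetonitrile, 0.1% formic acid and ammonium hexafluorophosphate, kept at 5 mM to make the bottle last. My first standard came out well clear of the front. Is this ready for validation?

A peak retained by a dilute chaotropic salt can be well clear of the front and still change shape with every injection. At your salt level, one microlitre of methanolic nicotine can cause this, even though conventional volume rules would call it negligible. One good standard therefore settles little.

Spend the extra reagent first. Put 20 mM ammonium hexafluorophosphate in the aqueous component, leaving the acid and acetonitrile alone. Next, use that mobile phase to dilute your liquids and calibrants, which is easy because propylene glycol and glycerol mix with water. Should you be forced to keep both methanol and 5 mM salt, drop to 0.5 µL.

Nicotine will elute later with more salt. Recover the time by warming the column or adding a little acetonitrile.

Before validating, run your highest-concentration preparation six times exactly as you intend to use it. Lay the traces together and inspect width, tailing and shoulders, since areas can agree while shapes differ. This advice rests on narrow experience, and the minimum safe salt concentration is not established, so let that overlay decide.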